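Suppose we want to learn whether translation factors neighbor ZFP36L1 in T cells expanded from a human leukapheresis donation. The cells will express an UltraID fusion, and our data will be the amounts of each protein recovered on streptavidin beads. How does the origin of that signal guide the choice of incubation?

Recovered signal is roughly background plus labeling rate multiplied by time, less turnover. With 50 µM biotin for 10 minutes, labeling clears background in FLYRD18 cells but not in expanded human T cells. Cellular biotin demand, scarce ligase or slow entry might limit the rate; which, if any, is unresolved. Extra time lets tags accumulate, and extra biotin may speed tagging. Raising both works for this bait. Cultures without added biotin measure background, while UltraID-GFP measures nonspecific tagging. So confirm expression and use 500 µM for 16 hours, shortening to 2 to 3 hours when timing matters.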